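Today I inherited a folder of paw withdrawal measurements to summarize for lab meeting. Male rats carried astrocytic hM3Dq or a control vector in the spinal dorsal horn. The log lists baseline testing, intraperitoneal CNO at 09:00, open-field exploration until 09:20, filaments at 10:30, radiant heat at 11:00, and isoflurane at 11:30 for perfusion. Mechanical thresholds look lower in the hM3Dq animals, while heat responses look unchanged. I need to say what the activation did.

Blaming the flat heat result on isoflurane would be a misreading. Anesthesia matters when it removes touch and movement during the first minutes after CNO, which can prevent later mechanical hypersensitivity. These rats spent that period exploring, and they went under only after the last measurement.

I'll analyze the folder normally. For each test, I'll calculate every rat's change from baseline and report the hM3Dq mean minus the control mean, with a confidence interval. If those bear out my impression, I'll present mechanical hypersensitivity with no detectable heat effect.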